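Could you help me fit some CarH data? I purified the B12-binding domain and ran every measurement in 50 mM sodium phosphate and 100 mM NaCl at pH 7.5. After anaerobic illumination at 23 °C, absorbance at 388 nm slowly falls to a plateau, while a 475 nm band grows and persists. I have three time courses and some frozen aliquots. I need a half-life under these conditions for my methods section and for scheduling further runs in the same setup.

You can fit these data as they stand. The buffer becomes a concern when CarH is measured in Tris, or carries Tris over from purification, because Co(I) decays faster there than in phosphate. Your protein has been in phosphate throughout, and you want a value for those same conditions. You need no buffer exchange or correction.

1. Set time zero at the end of illumination, so that Co(I) formation does not overlap with the decay. Subtract the blank and check for baseline drift.
2. Fit each 388 nm trace separately to A(t) = A∞ + ΔA·exp(−kt). Include the plateau, since it constrains A∞.
3. Inspect the residuals. If they scatter evenly around zero, a single exponential is adequate. If they curve systematically, report the observed time to half conversion instead of forcing that model.
4. Fit the 475 nm rise in the same way, with an amplitude of the opposite sign. A matching rate supports a simple conversion of Co(I) to Co(II).
5. Run EPR on the frozen aliquots. Co(I) is silent, so the Co(II) signal should increase in step with the loss at 388 nm.
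6. Make the usual check for air by looking for a superoxo EPR signal or Co(III) absorbance at 352–359 nm. Your persistent Co(II) band already argues against a substantial leak, although it cannot exclude trace oxygen.
7. Calculate ln(2)/k for each run, and report the mean and standard deviation. State beside it that the sample was anaerobic, in 50 mM sodium phosphate and 100 mM NaCl, at pH 7.5 and 23 °C.

For scheduling, the fraction of Co(I) remaining after time t is exp(−kt). To retain at least 90%, finish within 0.105/k, which is about 15% of a half-life. Your value is a lower bound on what the protein might sustain elsewhere, and it is the right number for your methods section and your next runs.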